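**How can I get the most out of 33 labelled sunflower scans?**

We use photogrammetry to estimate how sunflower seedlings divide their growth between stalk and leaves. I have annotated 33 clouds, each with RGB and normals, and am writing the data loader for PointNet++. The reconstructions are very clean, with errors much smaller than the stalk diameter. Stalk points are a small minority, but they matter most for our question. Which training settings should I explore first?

Most people add jitter that mimics measurement error, but this can be at least tenfold too small to help. Each seedling stays nearly identical between epochs, so the network can probably just remember its layout. With RGB and normals available, jitter of 4-11% of height can buy in the region of 15 F1 points on stems, even though your sunflowers will look like swarms of gnats.

Divide coordinates by plant height and get your normals first. Then use `xyz_aug = xyz + sigma * np.random.randn(*xyz.shape)` on every training load, with no clipping. Don't touch RGB, normals, labels or evaluation data.

Run sigma at 0, 0.02, 0.04, 0.08 and 0.12 with a few seeds each. Plot validation F1 for the stalk alone, because the class mean can mask the improvement. Push higher if it is still climbing, and take a value on the plateau.

This advice has a small evidence base, so reserve some seedlings for a final test. It could hurt if you feed in only coordinates or rebuild normals from the scattered points.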